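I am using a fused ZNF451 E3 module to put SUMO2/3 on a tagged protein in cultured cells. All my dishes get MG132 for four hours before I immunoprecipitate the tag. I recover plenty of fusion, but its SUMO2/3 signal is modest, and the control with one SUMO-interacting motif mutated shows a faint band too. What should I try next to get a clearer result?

Your signal forms when the module draws on the cell's free SUMO2/3. MG132 traps SUMO on other proteins, which probably explains why it can weaken that signal. Repeat the experiment without it. Rebuild your control with both motifs mutated, since one intact motif can sustain some activity.

Not every lab sees this decrease, so keep one treated dish for comparison. Measure SUMO2/3 relative to tag in the pulldowns, and free SUMO2/3 in the lysates. If treatment lowers both while total fusion stays level, suspect depletion. Resume MG132 only if it raises your signal.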